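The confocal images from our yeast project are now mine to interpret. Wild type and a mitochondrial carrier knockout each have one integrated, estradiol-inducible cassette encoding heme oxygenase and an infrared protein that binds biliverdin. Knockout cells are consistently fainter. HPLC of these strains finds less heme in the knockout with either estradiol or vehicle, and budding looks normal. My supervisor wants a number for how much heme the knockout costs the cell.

Before giving a size, I need to establish the sign. The vehicle samples look like a baseline, but they retain a cassette for destroying heme. Even a single integrated copy can leak, and cells missing the carrier might adjust differently to it. HPLC would faithfully record that altered state. Without the cassette, the knockout could have equal or greater heme.

So I need the two strains from before integration. I'll grow them beside the vehicle and estradiol groups, with independent replicates, one medium, the same heme supply, and a common harvest time. Then I'll measure heme per dry mass and divide knockout by wild type within each condition. My supervisor gets the cassette-free ratio, checked with a second chemical assay.

Subtracting its logarithm from the logarithm of each cassette-bearing ratio, with confidence intervals, will test for dependence on the construct. I'll also blot vehicle samples for oxygenase. The sparse evidence for reversal is bacterial and offers no correction I could apply to these images, so I have to measure it in yeast.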